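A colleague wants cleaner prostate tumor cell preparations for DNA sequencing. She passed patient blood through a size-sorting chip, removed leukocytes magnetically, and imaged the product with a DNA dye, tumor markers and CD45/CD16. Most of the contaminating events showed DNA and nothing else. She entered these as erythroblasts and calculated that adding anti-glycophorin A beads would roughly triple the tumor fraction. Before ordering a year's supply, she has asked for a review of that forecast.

The forecast depends on an identity that was never tested. After this kind of enrichment, the largest contaminant can be bare nuclei, well ahead of erythroblasts. They are big enough to sort with cells but lack the surface antigens that beads and antibodies recognize. If they make up around two thirds of her unstained events, the new beads would leave most of the unwanted DNA in the tube. She should measure the composition before ordering.

1. Stain fresh product with fluorescent concanavalin A, which binds mannose-containing glycans of the nuclear envelope. Include DRAQ5, the tumor markers, CD45/CD16, glycophorin A and CD41, and record brightfield images.
2. Choose the lectin concentration and cutoff using intact cells and deliberately isolated nuclei, since cell surfaces can bind it too. Permeabilization exposes internal membranes, so for fixed slides, try staining first and confirm that the contrast survives.
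3. Set aside tumor-marker-positive events. Score concanavalin A as bare nuclei, CD45/CD16 as leukocytes, glycophorin A as erythroblasts, and continuous CD41 membrane staining with matching morphology as megakaryocytes. Each class must be below threshold for the other three stains. CD41 dots are attached platelets and do not decide the class. Leave other patterns unclassified.
4. Divide each count by the milliliters of input blood and, separately, by all DNA-positive, tumor-marker-negative events.
5. Confirm that the scored nuclei have no cytoplasm in brightfield, and process healthy blood identically. The four classes can cover over 90% of background. If coverage is far lower, revisit staining and cutoffs before adding markers.

She can then redo the forecast. With T tumor cells, B background events and E confirmed erythroblasts, the best purity by count that the beads could deliver is T/(T + B − E). Evidence for the typical proportions is thin, and some patients have many more erythroblasts, so the purchase should rest on counts from several of her own patients.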